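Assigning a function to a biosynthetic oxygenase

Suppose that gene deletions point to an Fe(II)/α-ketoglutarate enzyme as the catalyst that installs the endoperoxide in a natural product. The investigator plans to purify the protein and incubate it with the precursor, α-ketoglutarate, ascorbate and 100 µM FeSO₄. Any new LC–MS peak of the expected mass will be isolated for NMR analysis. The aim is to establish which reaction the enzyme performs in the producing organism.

A quick assignment could attach a perfectly correct structure to the wrong function. With this much added iron, NvfI yields an isolable hemiacetal with exactly the mass of its natural endoperoxide. Without the supplement, it yields mainly the endoperoxide. If the switch arises from free Fe(II) cleaving the O–O bond, other peroxide products could be vulnerable too.

Purify the enzyme without EDTA and begin with no added iron. Incubate about 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, at 30 °C for 2.5 hours. NvfI has enough metal already to work under these conditions. Include a control with 1 mM EDTA, since unsupplemented activity does not show metal independence. Should your enzyme be inactive, about one equivalent of iron might help.

Run an otherwise identical reaction with 100 µM FeSO₄. Compare retention times at the product mass, ideally against the metabolite from a strain blocked at the following step. Unless the products match, take the unsupplemented reaction forward for NMR.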